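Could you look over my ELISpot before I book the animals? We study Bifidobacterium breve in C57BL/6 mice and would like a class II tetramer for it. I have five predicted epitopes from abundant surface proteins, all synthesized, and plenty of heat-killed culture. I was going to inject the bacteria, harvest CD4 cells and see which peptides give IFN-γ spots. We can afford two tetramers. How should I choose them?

Inject the peptides, and save the killed Bifidobacterium for the wells. A whole organism probably spreads the response so widely that even a useful epitope can read as background. Peptide priming multiplies the relevant cells, which can then report whether their epitope is processed from bacteria.

Give each group one peptide, 100 µg subcutaneously with 25 µg LPS in incomplete Freund's adjuvant. A sixth group gets adjuvant alone. On day 12, plate 500,000 CD4 cells from draining nodes and spleen with 300,000 irradiated naive splenocytes. Set up separate wells for peptide (25 µg/mL), killed bacteria (titrated around 10⁸), medium, irrelevant peptide and ConA. Develop after about 46 hours.

After subtracting the medium counts, keep candidates whose peptide and bacterial responses both beat those of the adjuvant group. Order two, since either may fail.

Experience with this design is limited to one species, so verify yours. After gut colonization, enriched mesenteric node samples should contain more CD44-high CD4 tetramer binders than sham samples, with little CD8 staining.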